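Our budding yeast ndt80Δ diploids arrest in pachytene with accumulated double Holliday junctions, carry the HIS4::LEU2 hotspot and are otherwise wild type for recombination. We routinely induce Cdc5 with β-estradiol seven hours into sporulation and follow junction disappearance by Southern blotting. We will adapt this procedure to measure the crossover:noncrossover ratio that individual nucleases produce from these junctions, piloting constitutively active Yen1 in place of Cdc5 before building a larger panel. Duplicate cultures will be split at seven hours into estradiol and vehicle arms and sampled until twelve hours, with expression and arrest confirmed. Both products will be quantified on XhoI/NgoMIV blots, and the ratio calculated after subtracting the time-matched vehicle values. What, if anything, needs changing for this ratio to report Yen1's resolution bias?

If Yen1 simply resolves the accumulated junctions, their signal should fall, and the products gained over vehicle should give its bias. Confirmed arrest guards against Cdc5-driven resolution, while split cultures account for products made before induction. Subtraction also requires, however, that background product formation continues equally in both arms.

That condition is doubtful. Arrested ndt80Δ cells continue to make some double-strand breaks and repair them, largely as noncrossovers, without Cdc5. Cdc5 induction dismantles the prophase structures that support breakage, but Yen1 is not expected to do so. Active Yen1 can also cut branched intermediates other than double Holliday junctions, so it could intercept new events that would have become noncrossovers in the vehicle arm.

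Suppose ten units of accumulated junctions yield five crossovers and five noncrossovers. If Yen1 also captures four units destined to become noncrossovers and resolves them evenly, subtraction gives seven crossovers and three noncrossovers. An unbiased enzyme then appears to have a 2.3:1 preference. Net products still equal the ten units of junctions lost, so even a mass balance would miss the error, as would duplicates and expression checks. The actual flux is unmeasured, but five hours leaves room for it to matter, and earlier sampling would only reduce it.

The supply of new intermediates therefore needs to stop before Yen1 appears. Add a conditional shut-off of break formation, such as auxin-induced depletion of an essential Spo11 partner, and apply it to the whole culture once junctions have accumulated. Confirm by Southern blotting that breaks and single-end invasions have cleared while double Holliday junctions persist, then split into estradiol and vehicle arms and calculate the ratio as planned.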